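If a magnetic resonance scanner picks up equal noise with the room lights on and off, a hasty operator acquits the lighting. Yet it may be interfering both times, probably because its electronics remain powered. Weak deuterium signals are vulnerable to such noise, and isolating the circuit at the breaker is what tests for it. An incomplete shutdown can make a real influence look irrelevant.

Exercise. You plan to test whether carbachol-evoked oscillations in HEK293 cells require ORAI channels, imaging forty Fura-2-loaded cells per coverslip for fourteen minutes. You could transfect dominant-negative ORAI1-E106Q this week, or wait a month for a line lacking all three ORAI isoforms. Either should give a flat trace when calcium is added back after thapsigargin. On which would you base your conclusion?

Solution. The options look equivalent in one assay, but the first obstructs the machinery whereas the second removes it. Obstruction can leave enough function for a sensitive process to continue. Think of the mutant as the wall switch, the knockout as the breaker, and the flat add-back as the darkened room. Spikes, like the noise, can outlast the apparent shutdown, probably because influx below Fura-2's detection limit replenishes the stores. You would underestimate their dependence on ORAI.

Choose the knockout. A flat add-back does not establish complete block: E106Q only partly inhibits HEK293 oscillations, even though it largely stops them in HSG salivary cells. Record parental and knockout cells together in 2 mM calcium, starting at 10 µM carbachol and adjusting until most controls oscillate. Expect no more than a few spikes from the knockout. If you also run the mutant, challenge both lines with 5 µM Gd3+. This leaves the knockout unchanged, and should silence the mutant if residual entry is responsible.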